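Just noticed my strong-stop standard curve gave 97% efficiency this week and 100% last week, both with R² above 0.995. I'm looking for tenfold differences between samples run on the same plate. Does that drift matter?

No, that's ordinary variation between runs, and both curves are good. A tenfold difference is 3.32 cycles at 100% efficiency and 3.40 cycles at 97%. Even if you used the wrong week's efficiency, a true tenfold change would read as about 9.5 or 10.5 fold. A little pipetting variation in the dilution series is enough to move the slope that much.

Since your comparisons are within a plate, just quantify each plate against its own curve and keep to the usual habits:

- Accept efficiencies of roughly 90 to 110%, with technical replicates within about 0.3 cycles. Expect more scatter as you approach ten copies per well.
- Keep samples within the range of the standards and, ideally, at least five cycles ahead of any signal in your negative controls, so background doesn't compress the differences.
- Make dilutions fresh from single-use aliquots of a concentrated standard, using low-bind tubes and a carrier such as 10 ng/µL tRNA, because dilute DNA sticks to plastic.

I'd only investigate if efficiency kept falling over several runs, or the same standard started coming up a cycle or so later at the same threshold. A fresh standard aliquot would be the first thing to try then. Both weeks' data are fine to use as they are.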